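Fly testes fixed in 45% acetic acid can light up with a DNA probe that should bind only after a labeled strand has been digested away. The signal appears even without label, probably because acid damage gives the digesting enzyme other places to start.

Hydrochloric acid, used to unmask a protected group on a very electron-rich ring, can also strip off bromine or substitute chlorine, probably by reversing the bromination. In each case, a step with one assigned task also changes a susceptible bond elsewhere.

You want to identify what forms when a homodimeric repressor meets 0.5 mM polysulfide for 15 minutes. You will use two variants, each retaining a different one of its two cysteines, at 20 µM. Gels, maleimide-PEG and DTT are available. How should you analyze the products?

Any thiol label exposes these products to further chemistry, which may remake them before they are seen.

| Step | Intended task | Additional change |
|---|---|---|
| Fixation | Preserve tissue | Probably breaks DNA |
| Deprotection | Unmask one group | Removes bromine |
| PEG labeling | Tag reactive sulfur | Probably cleaves sulfur bridges |

Labeled lanes can therefore understate crosslinking and overstate persulfide. Even a fully covalent dimer can appear as monomer with DTT-removable PEG, so that pattern supports only sulfur incorporation.

The acid problems are handled by changing the reagent. Here no substitute is established, and the original form must be read from unlabeled protein. For each variant, prepare three aliquots: no label, 1–5 mM maleimide-PEG, and label followed by excess DTT. Run non-reducing SDS-PAGE without boiling. Calculate dimer/(dimer + monomer) from each unlabeled lane, since one variant may crosslink completely and the other only partly.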